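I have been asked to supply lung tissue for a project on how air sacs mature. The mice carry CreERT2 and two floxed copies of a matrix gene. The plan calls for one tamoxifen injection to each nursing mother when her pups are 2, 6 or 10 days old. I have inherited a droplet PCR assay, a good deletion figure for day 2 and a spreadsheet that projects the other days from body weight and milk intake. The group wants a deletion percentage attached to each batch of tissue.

I cannot label batches from that spreadsheet. With Pkd1 in kidney, this dosing route can give measured deletion in the tens of percent early on and only about 1% after a week, so growth corrections can miss tenfold. That knowledge is narrow and the cause is unknown. Lung may behave differently, which means I need a pilot at my own locus for each day and dose. A reporter would not settle it.

I will sample several litters per condition. These mice have no rearranged null allele to distort counts, so I can use the flox/flox pups themselves.

I will load about 100 ng DNA per 25 µL duplex reaction, with one amplicon between the loxP sites and one outside. Calling their inside/outside ratio R, and the wild-type ratio R0, I get percent deletion from 100 × (1 − R/R0). Day 2 and uninduced lungs will go on every plate.

Could I see 1% that way? It would move my ratio by about 0.01. If undeleted controls have a standard deviation of 0.02-0.03, I could not. I would report only an upper bound, assuming no excised DNA remains.

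That assumption also needs checking, because excised circles still carry my inside amplicon and look undeleted. I will calibrate a recombined-junction assay on known mixtures and use it at all three ages. For day 10, I will design for 1% or less. My 100 ng holds about 34,000 floxed copies, so 1% means about 340 junctions loaded. I will merge wells as needed to count at least 100 positives, giving roughly 10% counting error.

If the group needs substantial deletion, I will start with day 1 or 2 and tune the dose there, expecting a plateau. I will also tell them that differences between batches cannot be assigned to lung maturity until deletion is shown to be comparable.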